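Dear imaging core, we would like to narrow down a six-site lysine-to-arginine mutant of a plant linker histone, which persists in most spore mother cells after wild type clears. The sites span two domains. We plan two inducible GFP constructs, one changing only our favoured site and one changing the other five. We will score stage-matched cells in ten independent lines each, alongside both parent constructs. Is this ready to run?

Insertion position can affect expression, but ten independent lines per construct should expose an odd one.

Your plan chooses sites from the behaviour of a group, which can go wrong when some changes hide the effects of others. In this kind of histone, a block can disappear normally despite carrying a stabilizing substitution, so the responsible domain gets discarded.

That error starts with a negative block. Yours persists, so its stabilizing effect is plainly visible, and subdividing it is the right next step.

Please go ahead with both constructs. Report the fraction of cells retaining signal separately for each line. If the single mutant persists and the five-site mutant clears, you have localized the effect to your favoured residue. Send us the induction dates and we will book the confocal.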